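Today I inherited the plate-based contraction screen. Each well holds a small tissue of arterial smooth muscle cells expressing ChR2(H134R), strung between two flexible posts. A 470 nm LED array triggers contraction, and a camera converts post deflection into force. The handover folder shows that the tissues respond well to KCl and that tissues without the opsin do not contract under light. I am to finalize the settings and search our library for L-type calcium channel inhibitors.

My temptation is to maximize the signal, but I need force that depends on L-type channels. Under bright light, enough calcium seems to enter through ChR2 to sustain contraction without them, so real inhibitors would be discarded. The opsin-free wells cannot warn me, because they lack that route. The route is inferred from drug responses in arteries, so I will test our tissues directly.

I will split a plate between vehicle and 1 µM nifedipine, verifying that this dose nearly erases the KCl response. Both halves get seven-minute exposures spanning 0.01 to 7 mW/mm², measured at tissue height and closely spaced under 0.2. I may need neutral density filters.

For each half I will fit force against intensity I as F = Fmax/[1 + (EL50/I)^s], with half-maximal intensity EL50 and slope s. The screen must run below the intensity where nifedipine starts leaving more than 5% of vehicle force.

Anything above 0.1 mW/mm² also needs a check for intracellular alkalinization. Every screening plate gets fresh tissues and nifedipine wells, and hits go to patch clamp.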